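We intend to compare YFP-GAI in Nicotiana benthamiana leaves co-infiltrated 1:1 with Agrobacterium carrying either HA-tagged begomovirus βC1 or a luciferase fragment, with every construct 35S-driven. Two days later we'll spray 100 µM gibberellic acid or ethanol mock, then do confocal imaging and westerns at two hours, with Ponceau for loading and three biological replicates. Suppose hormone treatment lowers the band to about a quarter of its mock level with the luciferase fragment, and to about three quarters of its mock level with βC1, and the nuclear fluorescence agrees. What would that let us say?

The obvious reading is that βC1 interferes with gibberellin-induced degradation of GAI. The hormone removes about 75% of the reporter in control tissue but only about 25% when βC1 is present, and the imaging shows the same thing in the nucleus, where GAI acts.

What could undo this is a difference in production. βC1 can suppress RNA silencing, so it could well change how much YFP-GAI the infiltrated tissue makes. That would matter if you were comparing raw band intensities between βC1 and control leaves. However, you are comparing each hormone-treated sample with its own mock, which has the same constructs and the same two days of expression. If βC1 doubled synthesis, it would raise both bands and leave their ratio about the same. To create your result through production, βC1 would have to boost synthesis sharply, only after hormone treatment, and within two hours. That is implausible for a 35S-driven reporter, whereas rapid destruction is the normal response of a DELLA protein to gibberellin.

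The straightforward reading therefore holds. Provided the three replicates agree, you can say that βC1 substantially reduces gibberellin-triggered degradation of YFP-GAI in N. benthamiana leaves. The protection is partial, and the experiment leaves open which step is affected, from hormone perception to ubiquitination and proteolysis. Report the hormone-to-mock ratio for each replicate, since that is the comparison that carries the conclusion.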